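# Rapamycin can lower T-cell responses even when no antigen processing is needed

In human EBV-transformed B cells and T2 cells, seven hours of rapamycin in the 0.1–1 μM range lowers the IFN-γ they elicit from CD8+ T cells, despite extensive washing. The response falls both with papaya mosaic virus-like particles and with minimal peptide, which needs no processing. Think of this whenever you treat antigen-presenting cells with a drug, wash them, and use a T-cell response to measure antigen processing.

The usual reasoning, that rapamycin induces autophagy and so should improve cross-presentation, predicts the wrong direction and then invites you to blame processing. Early checks give no warning: viability, particle uptake and surface MHC-I look normal within the first three hours.

## Why it happens

The fall probably reflects suppression at a step shared by both antigens, although an additional effect on processing, in either direction, remains possible. One possible explanation is that treated cells become poorer stimulators. Another is that rapamycin survives the wash and acts directly on the T cells.

## What to do

1. Pilot rapamycin against vehicle with a subsaturating dose of minimal peptide and your normal wash. If IFN-γ holds steady, general suppression is unlikely under your conditions.
2. Run peptide beside particles at every drug dose in each cell line, titrating both to similar, subsaturating responses. This exposes suppression but does not remove it.
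3. Divide each response by its own vehicle control and compare the two ratios directly. Consider only a difference between them, unexplained by uptake, as a possible processing effect.
4. To locate the suppression, add your usual number of washed, antigen-free cells, treated with rapamycin or vehicle, to cocultures of untreated, peptide-loaded cells and T cells. A fall points to carryover or another transferable factor. No fall suggests poorer stimulators, but does not exclude drug transfer during direct contact.

## How far it reaches

The decrease holds for these two lines, unfixed, presenting a gp100 epitope to cloned T cells. Don't assume that it carries over to primary or fixed presenting cells, other particles or epitopes, lower doses, or vaccination in vivo.

Starving EBV-transformed B cells for three hours in Hank's balanced salt solution instead raises the particle response. It also removes serum and increases uptake, so the gain may not reflect autophagy.

## When the usual approach is right

Rapamycin at 0.1 μM for three hours still works as a positive control for the autophagy marker LC3 in EBV-transformed B cells. A plain drug-versus-vehicle comparison also suffices if you only want the net effect on IFN-γ.

## The decision

In cocultures like these, plan for rapamycin to lower IFN-γ, and make no claim about processing without the matched peptide control.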